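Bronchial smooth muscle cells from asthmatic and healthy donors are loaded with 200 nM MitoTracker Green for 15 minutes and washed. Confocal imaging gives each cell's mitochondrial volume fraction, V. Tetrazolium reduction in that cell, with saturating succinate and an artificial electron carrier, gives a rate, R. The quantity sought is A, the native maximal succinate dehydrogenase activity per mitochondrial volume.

Setting A = R/V probably gives too small an answer. Formazan comes from enzyme still active after labelling, so R = fAV, where f is the fraction of activity retained. Hence R/V = fA. MitoTracker Green can push f below one despite the washes and carrier, and a constant f leaves traces linear. Because f has no established value, repeat with matrix-targeted GFP, for which f appears close to one. Use it in both groups, since V tends to be higher with GFP. Evidence is sparse, so confirm that labelled and unlabelled sister cells have matching rates before calculating R/V.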